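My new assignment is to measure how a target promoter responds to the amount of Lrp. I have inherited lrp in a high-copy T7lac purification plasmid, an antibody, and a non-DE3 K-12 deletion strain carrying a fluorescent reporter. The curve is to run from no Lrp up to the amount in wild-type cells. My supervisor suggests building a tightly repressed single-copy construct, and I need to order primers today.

Is the new construct necessary? If I only wanted a modest excess of Lrp, I would first try low-micromolar IPTG on the inherited plasmid. High-copy T7lac vectors can be tunable without T7 polymerase, and overlooking that can cost a week.

But my entire curve lies at or below the wild-type amount. That plasmid may exceed it before I add any inducer, and IPTG would only push it higher. I also need a real off state. My supervisor's plan is the right one, so I'm ordering the primers.

I'll integrate lrp under a tight TetR-controlled promoter and verify it by sequencing. Then I'll grow an anhydrotetracycline series, sampling at a fixed density for both fluorescence and immunoblotting. Wild-type cells in the same medium will define the top of the range, and the deletion strain will define zero and show whether inducer alone affects the signal. I'll plot fluorescence against measured Lrp, normalized to total protein. If the uninduced construct gives a band, I'll weaken its ribosome-binding site.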